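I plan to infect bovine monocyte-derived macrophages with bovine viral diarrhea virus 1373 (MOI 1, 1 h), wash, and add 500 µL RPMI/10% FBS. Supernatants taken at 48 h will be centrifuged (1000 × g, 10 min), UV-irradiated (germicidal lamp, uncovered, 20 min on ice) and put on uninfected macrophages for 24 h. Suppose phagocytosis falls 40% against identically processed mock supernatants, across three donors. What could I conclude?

My readout responds to how many healthy macrophages remain and how much each ingests. If the donor cells secreted nothing suppressive, could it still fall? Surviving virus could do that, and 1373 is noncytopathic, so I wouldn't see the infection. But 500 µL in an open well is only a few millimetres deep, and 20 minutes under a nearby germicidal lamp delivers roughly hundreds of mJ/cm². Even allowing for absorption by the medium, that should remove several logs of infectivity. A 40% fall within 24 hours would need many cells affected, which trace survivors are unlikely to manage. Passage on susceptible cells with antigen staining would confirm inactivation.

Irradiated medium could also harm cells, but the mock shares those photoproducts. A viability count would tell me whether anything specific to infected supernatant was killing the recipients.

I also remember that 1000 × g leaves inactivated virions and secreted viral proteins such as Erns alongside host cytokines, which limits how precisely I can name the mediator.

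I would conclude that infected macrophages release material that reduces phagocytosis in uninfected macrophages, very probably without needing to infect them. Whether it is host or viral in origin is the next question, for fractionation and antibody depletion.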